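A cell biologist who doses a sealed epithelial sheet from above would naturally assume that any glowing cell is part of it. Yet rare positives can be unpolarised cells perched on top. Flattened images merge the layers and exaggerate delivery, whereas side views tell them apart.

My reading on tsetse runs similarly. A whole fly can test positive for trypanosomes just because its last blood meal contained them, so surveys overstate infection unless the abdomen is left out. In each case, detection somewhere in the specimen gets promoted to residence in a particular place.

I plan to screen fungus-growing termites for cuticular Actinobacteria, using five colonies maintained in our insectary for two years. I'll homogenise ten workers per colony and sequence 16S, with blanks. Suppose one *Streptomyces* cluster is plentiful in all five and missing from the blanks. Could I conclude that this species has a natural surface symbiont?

The cuticle is my epithelial sheet, and homogenising flattens the picture. Gut residents, or bacteria swallowed like the fly's meal, would be assigned to the surface, and I might announce a partnership that doesn't exist.

Separating tissues still wouldn't account for two years indoors. I can only suspect either problem in termites, but fungus-farming ants show both. Several lineages house *Pseudonocardia* in the gut instead of on the cuticle, and captives can wear Actinobacteria that wild conspecifics lack, despite stable retention in *Acromyrmex*.

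So I would enter "unknown". To go further, I need workers from several mounds, preserved at collection, with cuticle and gut sequenced separately. Consistently positive field cuticles would support the claim. Cuticles positive only indoors would indicate probable laboratory acquisition.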